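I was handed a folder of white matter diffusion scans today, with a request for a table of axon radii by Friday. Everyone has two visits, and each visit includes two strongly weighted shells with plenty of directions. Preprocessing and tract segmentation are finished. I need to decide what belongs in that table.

Matching visits will only show me precision. I need two columns that a single axonal compartment would force to coincide: radii from spherical mean and spherical variance, the normalized harmonic norms of orders zero and two.

I'll average over coherent segments, form y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3), and solve r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), using κ = 7γ²G²δ/(48D₀).

Should they differ beyond noise and reasonable diffusivities, I'll head both "effective radius." I can't declare SV clean just because somas cancel. Glial branches can swell both numbers, though usually SM more.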